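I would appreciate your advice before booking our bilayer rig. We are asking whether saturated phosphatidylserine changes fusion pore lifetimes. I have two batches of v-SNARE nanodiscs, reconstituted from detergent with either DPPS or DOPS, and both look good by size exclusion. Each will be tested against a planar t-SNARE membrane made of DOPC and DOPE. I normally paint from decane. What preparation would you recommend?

Painting from decane is the standard route, and its weakness is that it cannot reliably deliver an insoluble lipid such as DPPS. If your planar membrane needed DPPS, you would dry the lipids onto the aperture from water and apply decane last. Your DPPS, however, is in the nanodiscs and never enters the painting solution. DOPC and DOPE both dissolve, so keep your routine. Paint the film, verify its capacitance, incorporate the t-SNAREs and establish a quiet baseline. Then test each nanodisc batch on identically prepared membranes.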